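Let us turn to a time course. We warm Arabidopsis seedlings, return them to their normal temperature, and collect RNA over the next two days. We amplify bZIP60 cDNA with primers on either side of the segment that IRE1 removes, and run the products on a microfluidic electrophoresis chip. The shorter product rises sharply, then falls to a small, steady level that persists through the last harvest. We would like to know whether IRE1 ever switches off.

Before you interpret that tail, ask what this PCR would give if nothing were spliced. It can give a small product of the spliced size anyway, probably because the template folds into a double hairpin. That product forms in the tube, so a chip inherits it just as a capillary does. Replicates will agree, and water and no-RT controls will stay clean, since they have no unspliced template to copy. Your early maximum is hardly affected, but the whole tail is in doubt.

The first step matters most. Amplify genomic DNA, which is entirely unspliced, in replicate beside the samples. Approximately match their unspliced input, use identical primers, polymerase and cycling, and load it on the same chips. If you can, add cDNA from an IRE1 double mutant to cover reverse transcription artifacts too.

Second, dilute the template and see whether both peaks respond linearly under one set of conditions. A saturated unspliced signal inflates any percentage.

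Third, subtract. If both are linear, use molar signals to get f = S / (S + U), the spliced share, assigning half of any slower heteroduplex peak to each form. Call the genomic DNA's share b. Percent spliced is 100 × (f − b) / (1 − b).

If the unspliced signal saturates, serially dilute in vitro transcribed spliced RNA, starting with roughly 1 to 1,000 copies and adjusting for your chip's sensitivity. Process it like the samples and fit area against copies over the linear range. Copies per microgram equal N × D / m − B, with N the interpolated copies, D the cDNA dilution factor, m the micrograms of RNA, and B the genomic background on that scale.

Finally, set a threshold, say three standard deviations above mean background. The mutant should correct to about zero, and DTT-treated seedlings should be clearly positive. For time points below the threshold, say "no splicing detected above background." Lower activity remains possible.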